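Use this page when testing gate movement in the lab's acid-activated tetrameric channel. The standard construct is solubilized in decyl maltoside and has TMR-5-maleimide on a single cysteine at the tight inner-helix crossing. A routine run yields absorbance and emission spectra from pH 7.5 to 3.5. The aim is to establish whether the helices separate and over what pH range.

1. Track fluorescence anisotropy at 0.4–0.6 dye per subunit, and fit a sigmoid against pH. Separation weakens depolarizing transfer between dyes, so anisotropy increases.

2. Require nearly constant anisotropy at 0.05–0.1 dye per subunit, and unchanged lifetimes across all samples. Otherwise, altered mobility or quenching could mimic opening.

3. Never read A520/A554 as distance. A shut gate can keep these barely tethered dyes from aligning, so opening may strengthen their 520 nm stacking band. This behavior is not established as general, so verify its direction using known gate states.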